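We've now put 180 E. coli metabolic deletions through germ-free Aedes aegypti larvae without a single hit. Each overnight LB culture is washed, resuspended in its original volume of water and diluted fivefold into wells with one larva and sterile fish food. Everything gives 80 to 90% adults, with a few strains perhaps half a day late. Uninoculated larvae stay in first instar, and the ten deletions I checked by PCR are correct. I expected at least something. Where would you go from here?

I would rescreen from a much lower inoculum, around 1,000 CFU/mL. A fivefold dilution of an overnight culture gives several hundred million LB-fed cells per mL, which can completely hide a substantial defect, probably because the inoculum itself feeds the larvae. Starting low makes the bacteria grow on the larval diet.

1. Pilot the dose first, since the best density may differ in your setup. Test the parent, the slightly late strains and a few vitamin auxotrophs at 10³, 10⁴ and 10⁶ CFU/mL and your current dose, with 24 larvae each and equal food. Plate to verify the doses, and choose the lowest at which the parent reliably supports development.
2. Count CFU in the water on days 0, 2 and 4, and in washed larvae, to separate poor growth or colonization from failure to provision the larva. Retest poor growers at intermediate doses. Check the genotype of recovered colonies too, since cross-contamination matters more at low doses.
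3. Establish a positive control. A riboflavin auxotroph is a good candidate because larvae depend on bacterial riboflavin. It needs supplemented medium, so such mutants are generally missing from libraries made on LB. Keep lighting consistent, as riboflavin degrades in light.
4. If low doses still show nothing, fish food may supply whatever the mutants cannot make. Move to a defined diet and omit one nutrient at a time.

Once the control separates from the parent, rescreen all 180, since even strains that looked normal may have defects. Score adult yield, day 4 length and time to pupation, checking twice daily because slow larvae can catch up. Retest hits with your current dose alongside as a rescue comparison, and confirm by complementation and nutrient add-back.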